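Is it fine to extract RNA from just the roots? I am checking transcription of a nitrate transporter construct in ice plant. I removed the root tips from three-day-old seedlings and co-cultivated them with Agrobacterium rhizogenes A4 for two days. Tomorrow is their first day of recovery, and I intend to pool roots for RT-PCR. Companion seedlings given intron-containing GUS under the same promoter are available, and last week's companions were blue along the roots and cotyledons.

Best answer: Harvesting the wounded organ is the usual approach, and its weakness is that a wound does not guarantee local expression. That matters with A. tumefaciens EHA105, which gives expression mainly in the cotyledons of young ice plants and no detectable root staining. You are using A. rhizogenes A4, which gives root expression too, as your own stain confirms. Go ahead with the roots.

Collect them tomorrow as planned. Expression is widespread one to two days after co-cultivation, but expect most seedlings to have lost it by a week. Weigh some spare roots and divide your target mass by the mass per root to get the pool size, staying within column capacity. Rinse, blot and freeze the tissue immediately.

Treat the RNA with DNase, and amplify a plant reference transcript alongside your transporter, with no-RT and plasmid controls. General evidence for A4 is modest, but your reporter contains an intron that bacteria cannot splice, so those blue roots reflect plant expression. Stain this week's companions as your routine delivery check.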